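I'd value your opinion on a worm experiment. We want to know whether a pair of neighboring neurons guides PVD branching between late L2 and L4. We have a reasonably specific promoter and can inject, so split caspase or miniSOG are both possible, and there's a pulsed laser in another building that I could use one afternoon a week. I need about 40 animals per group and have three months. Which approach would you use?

I'd use membrane-targeted miniSOG. It lets you kill the pair just before branching begins and treat a whole plate at once, so 40 animals per group is easy. Split caspase kills whenever the promoter turns on, which could be early enough to disturb things well before your window.

Inject PH-miniSOG under your promoter at about 25 to 50 ng/µl, with a red marker in the same cells, and keep two or three independent lines in the dark. Inject straight into a PVD reporter strain to save a cross. If that reporter is GFP, do your sorting in the red channel, because GFP excitation also activates miniSOG.

Illuminate synchronized animals around the L1 molt, leaving time for the cells to die before late L2. Start with a 460 nm LED at roughly 2 mW/mm², lid off, and compare 2, 5 and 15 minutes while checking that the plate stays cool. Choose the lowest dose that removes both cells, and check that their processes are gone too, since remnants could still guide PVD.

At L4, score secondary, tertiary and quaternary branches blind, comparing those near the missing cells with more distant ones. Include illuminated siblings without the array and array carriers kept dark. Arrays are mosaic, so confirm both cells are marked before illumination and absent at scoring. Ideally, also kill an unrelated nearby neuron to control for local damage.

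Allow a month for lines, two weeks for dose testing, and the rest for three replicates and analysis. I'd inject the split caspase constructs at the same time as a backup. They become the better choice if the promoter turns on shortly before your window, or if you need a second promoter to narrow expression. One afternoon a week is tight for learning laser ablation and collecting full groups with shams, so save it for confirming a phenotype in 10 to 15 animals, especially if your promoter also hits other cells.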